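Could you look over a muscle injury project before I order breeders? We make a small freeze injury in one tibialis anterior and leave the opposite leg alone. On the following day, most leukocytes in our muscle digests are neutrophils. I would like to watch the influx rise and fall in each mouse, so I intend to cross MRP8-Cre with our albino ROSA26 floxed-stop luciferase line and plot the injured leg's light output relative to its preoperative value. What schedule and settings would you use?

Before committing to that cross, test it alongside LysM-Cre in living animals. MRP8-Cre, also called S100A8-Cre, gives luminous skin even without injury. In uveitis it can miss a largely neutrophilic infiltrate, perhaps through masking, whereas LysM-Cre gives usable contrast. Your muscle lies under skin, so the concern applies. The evidence is sparse and comes from eyes, however, so let your own pilot decide.

1. Prepare injured and sham groups for both drivers. Give shams the skin incision alone, since that wound also recruits leukocytes.
2. Take preoperative images, and drop animals whose leg signal is over two standard deviations from the mean for their genotype.
3. Aliquot one lot of luciferin for the project, and inject it ten minutes before each session. Position the legs consistently, and shield the bare feet and tail.
4. Image daily at first, then less often during recovery. Try three-minute exposures, adjust to the brightness you see, and average three or four.
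5. Record flux over each muscle and a fixed patch of fur away from the wound. Compute D = (injured leg flux − opposite leg flux) / fur flux within each session. Your proposed ratio would count any general brightening of the mouse as inflammation.
6. Confirm injury by histology, and run flow cytometry on companion animals. Choose the driver whose D most clearly exceeds baseline and sham values while following the cytometry time course.
7. If a line shows nothing despite confirmed influx, image both muscles dissected free of overlying tissue. A difference seen only then suggests masking, and that line remains unsuitable for your live experiment.

If LysM wins, describe the result as a myeloid signal and measure the neutrophil proportion separately. With either line, D is not a cell count, and it cannot separate muscle inflammation from inflammation in the skin above it.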